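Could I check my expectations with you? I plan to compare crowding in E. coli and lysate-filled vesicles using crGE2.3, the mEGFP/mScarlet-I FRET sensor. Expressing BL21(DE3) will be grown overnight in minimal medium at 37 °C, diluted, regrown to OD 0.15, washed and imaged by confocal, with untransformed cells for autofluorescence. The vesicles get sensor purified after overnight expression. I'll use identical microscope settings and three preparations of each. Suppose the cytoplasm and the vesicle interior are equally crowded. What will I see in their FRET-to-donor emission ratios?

Equal crowding gives equal ratios only if both samples contain the same proportion of working donors and acceptors. Identical microscope settings cancel detection efficiencies, and untransformed cells correct autofluorescence, but neither corrects for the age of the protein.

The purified sensor has had overnight expression and purification in which to mature. Growing bacteria continually make new sensor, and mScarlet-I matures more slowly than mEGFP. A molecule with a fluorescent donor and an immature acceptor contributes unquenched green emission and no FRET. With an acceptor maturation half-time of roughly half an hour and a doubling time of roughly an hour, only about two thirds of acceptors would be mature during steady growth. Donor immaturity does not cancel this, because molecules with dark donors largely drop out of the measurement. Mature protein carried over from the overnight culture and time spent washing will narrow the gap, but a deficit of roughly 10 to 30 percent in sensitised emission is plausible. That is comparable to the sensor's crowding response itself.

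The bacteria will therefore most likely show a lower FRET-to-donor ratio than the vesicles, making the cytoplasm appear less crowded even when the two are equal. To compare them, block translation with chloramphenicol and keep the cells aerated until the ratio plateaus, probably after two to three hours. Check that directly excited acceptor emission relative to donor emission approaches that of the purified sensor. Because translation arrest can itself alter crowding, also use that acceptor measurement to correct untreated cells for incomplete maturation.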